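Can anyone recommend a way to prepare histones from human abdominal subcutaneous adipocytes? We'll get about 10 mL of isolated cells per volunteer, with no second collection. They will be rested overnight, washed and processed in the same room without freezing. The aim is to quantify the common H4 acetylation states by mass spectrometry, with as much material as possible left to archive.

Deterioration in storage is the familiar hazard, but it doesn't arise with fresh cells. Your decision is how much tidying to do before extracting a sample you cannot replace. Early cleanup is paid for in lost material, and the payment is wasted if the contaminants are easy to remove later.

Standard histone protocols would have you isolate nuclei to shed fat and cytoplasm. In adipocytes, limited evidence puts the price at half to two thirds of your protein, for reasons still unclear. That could be your entire archive.

Go directly to acid instead, since the oil floats off afterwards and the extract is still around 60–70% histone. Dounce the drained cells five times in 0.33 M sulfuric acid, trying a volume equal to the packed cells. Centrifuge at 250 × g for 10 minutes and discard the oil, but keep both the pellet and the liquid. Rotate them together for 2 hours at 4°C, spin cold at 100,000 × g for 60 minutes, and precipitate the histones from the supernatant with 25% trichloroacetic acid.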